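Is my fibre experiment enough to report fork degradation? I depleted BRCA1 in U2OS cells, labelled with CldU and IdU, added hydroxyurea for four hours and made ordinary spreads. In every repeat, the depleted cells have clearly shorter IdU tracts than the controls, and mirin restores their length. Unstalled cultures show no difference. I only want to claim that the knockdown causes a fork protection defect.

Your tracts already shorten on ordinary spreads, and that settles the choice of assay. Spreading misleads when resection removes just one nascent strand, because the remaining labelled strand keeps the tract looking whole. That is suspected under RAD52 inhibition, and calls for S1 nuclease digestion before spreading.

Signal has disappeared in your samples, which indicates loss of both strands, so you do not need S1. Measure IdU in dual-labelled fibres, compare medians across independent repeats, and show the unstalled and mirin controls. Together they support MRE11-dependent degradation.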